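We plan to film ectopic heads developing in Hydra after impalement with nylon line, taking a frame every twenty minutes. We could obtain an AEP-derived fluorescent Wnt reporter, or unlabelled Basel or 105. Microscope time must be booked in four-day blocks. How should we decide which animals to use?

Consider how far that fluorescence sits from the event you want to film. An early sign can be perfectly normal when a later requirement fails, so it promises too much. Lettuce engineered to make abundant red pigment, for instance, can grow vigorously and produce yellow pollen yet set almost no seed by selfing.

Your reporter might likewise glow and give you four days of footage without an ectopic head. All three strains turn up Wnt genes, but Basel and 105 form ectopic heads and AEP doesn't.

Choose by tentacle counts on day four, starting with Basel and testing the reporter's parental stock beside it. Remove head and foot, impale crosswise at once, and leave the line for twelve hours. For aboral heads, thread lengthwise for twelve hours and then amputate the oral half, whose regenerating end probably inhibits the other.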